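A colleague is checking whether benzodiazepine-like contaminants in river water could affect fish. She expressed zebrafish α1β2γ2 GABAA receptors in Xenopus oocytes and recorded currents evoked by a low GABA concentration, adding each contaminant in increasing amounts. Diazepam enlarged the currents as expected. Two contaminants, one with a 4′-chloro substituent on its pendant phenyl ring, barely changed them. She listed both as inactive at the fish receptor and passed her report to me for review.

Repeat the full curves for both contaminants with flumazenil present before listing them as inactive. A compound can potentiate through the classical benzodiazepine site while inhibiting elsewhere, leaving the current almost unchanged. Flumazenil blocks the potentiation, so any hidden inhibition appears as a current below the GABA-plus-flumazenil baseline. The 4′-chloro compound is the stronger suspect, but each needs its own test.

Use GABA near EC10 and confirm that 3 µM flumazenil abolishes diazepam potentiation at the fish receptor. Run roughly 1–3000 nM of each contaminant with and without 3 µM flumazenil, pre-applying both drugs. Take fresh oocytes if washout is poor. At each concentration, calculate:

A = I(GABA + compound) / I(GABA)

B = I(GABA + flumazenil + compound) / I(GABA + flumazenil)

Correct both against time-matched controls, because rundown also shrinks currents. Collect at least four independent experiments, and accept inhibition if it grows with concentration and the confidence interval of its plateau excludes 1.

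If A stays flat while B falls, write "no net modulation alone; inhibition unmasked by flumazenil, consistent with opposing actions." If both stay flat, report no detectable modulation under these conditions, then test for silent binding by diazepam competition. Competition alone would be ambiguous, since inhibition elsewhere also reduces a diazepam-enhanced current.

Should the repeats show both curves falling similarly, the inhibition is independent of the classical site. A rise in A with B at 1 assigns potentiation to that site. If both rise, add more flumazenil, which should suppress the response if the contaminant was outcompeting it.

Evidence for masking is limited to very few compounds at one receptor subtype, so it may not carry over to fish. You can check an inferred cancellation on receptors lacking a functional benzodiazepine site, where inhibition should appear without flumazenil.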